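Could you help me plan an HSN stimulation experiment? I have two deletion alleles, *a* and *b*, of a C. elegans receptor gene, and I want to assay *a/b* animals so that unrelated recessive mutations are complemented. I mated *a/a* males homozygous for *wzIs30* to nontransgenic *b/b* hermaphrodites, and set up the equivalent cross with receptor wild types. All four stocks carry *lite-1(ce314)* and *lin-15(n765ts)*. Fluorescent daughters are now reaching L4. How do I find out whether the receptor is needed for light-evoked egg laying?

An evoked egg count depends on how well the HSNs developed as well as on how well they signal. Two copies of *wzIs30* disrupt HSN development in some animals, and a mutant may be more susceptible than its control. In homozygous stocks, a developmental defect can therefore pass for a signaling defect.

Your mothers carry no transgene, so every fluorescent daughter has exactly one copy, inherited from her father. That holds in both groups. One copy leaves HSN morphology normal in an otherwise normal animal and still gives a ready light response. Go ahead with the ordinary comparison, using the worms you have.

1. Pick YFP-positive late L4 hermaphrodites from each cross. Fluorescence excludes self progeny, so it also confirms that your mutants are *a/b*.
2. Keep them for 24 hours on food with all-trans retinal, protected from light. Keep siblings without retinal under the same conditions.
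3. Prepare about 20 animals per group, and code the plates so that you score without knowing the genotype.
4. Give each animal 60 seconds of blue light at the same intensity. Record the number of eggs and the time to the first egg.
5. Inspect HSN cell bodies, processes and vulval synapses by YFP in both genotypes, since a mutation can affect development by itself.
6. Compare counts, latency and the fraction of nonresponders. Keep the nonresponders in the egg counts as zeros.
7. Set up fresh crosses for each repeat, because letting these daughters self would produce transgene homozygotes.

If the mutants lay fewer eggs with normal-looking HSNs, and the animals without retinal respond little or not at all, conclude that the receptor contributes to evoked laying. If the counts are similar, it is not required under these conditions, although a redundant pathway could be hiding a contribution.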